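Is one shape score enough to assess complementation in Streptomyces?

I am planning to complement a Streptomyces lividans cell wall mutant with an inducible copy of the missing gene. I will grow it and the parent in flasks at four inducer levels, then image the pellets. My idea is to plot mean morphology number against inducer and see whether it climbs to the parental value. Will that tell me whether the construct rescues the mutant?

Plot the underlying measurements too. At each inducer level, compare diameter, area, aspect ratio and solidity with the equally induced parent's, and record the share of mycelial area in pellets.

Morphology number ignores uniform growth, and rounder pellets gain nothing if their outlines also become ragged enough. In at least one inducible Aspergillus niger mutant, partial recovery in shake flasks leaves the score flat because solidity drops as aspect ratio improves. That is a reason to check your Streptomyces, which may behave differently.

If those two values decline together, open the images before calling it deterioration. Try coding the files and viewing about 20 properly outlined pellets per strain and level. Remove the fringe digitally, using a single setting that leaves cores intact, and measure solidity again. A more parent-like fringe plus a decline that disappears suggests outgrowth, so set solidity aside. A worse fringe or a surviving decline counts as a defect.

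Report morphological rescue to the extent that diameter, aspect ratio and pelleted share approach the parent's, and call it partial if a gap remains.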